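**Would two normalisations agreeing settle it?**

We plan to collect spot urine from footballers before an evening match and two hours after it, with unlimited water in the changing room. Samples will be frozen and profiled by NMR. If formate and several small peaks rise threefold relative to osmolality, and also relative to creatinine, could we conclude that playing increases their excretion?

**Best answer**

Your references can both change during the experiment, and for the same reason. When a reference drops, anything that fails to drop with it looks larger. It's like judging the pigment of a UV-exposed mouse ear against its shaded face, which itself loses deep pigment and so magnifies the gain.

Drinking lowers osmolality and creatinine together. If both fall to a third, a peak that is only noise triples by either method, so agreement wouldn't establish increased excretion.

Before normalising, verify that each compound can be quantified in your most dilute samples and that its raw level follows osmolality. Look at the post-match fits and count values below the quantification limit, excluding compounds that broadly fail. Don't replace nondetects with a constant. Plot concentration against osmolality on log scales, also within each time point, and divide only where a slope near one supports it. To claim greater excretion, add complete timed collections and compare concentration multiplied by volume over equal intervals.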